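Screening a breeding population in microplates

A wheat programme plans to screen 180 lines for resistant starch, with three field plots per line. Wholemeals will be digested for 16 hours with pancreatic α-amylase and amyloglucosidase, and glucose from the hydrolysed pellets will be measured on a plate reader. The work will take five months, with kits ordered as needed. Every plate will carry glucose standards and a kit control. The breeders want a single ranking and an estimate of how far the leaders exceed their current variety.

Glucose standards correct for differences in colour development and reading, but they never undergo digestion. Kit controls do, yet they can remain nearly constant when a change of α-amylase lot doubles a wholemeal result. Normalising to either could therefore reward lines merely for the month in which they were tested. Something in wholemeal may hinder certain lots, although this explanation is unproven.

Begin by securing enough of one α-amylase lot for the entire screen, and enter its number in every run record. Labelled activity is no guide to equivalence. Mill all samples identically, keep the three plots as biological replicates, spread them across runs and report dry-weight values. Digest stored normal and high-amylose reference wholemeals in every run, alongside the kit control.

If a switch is unavoidable, overlap the lots first. Test identical flours spanning the expected range over several runs, with other reagents unchanged. For each flour, calculate x = ln(new/old) per run. Its lot factor is exp(mean x), and the interval is exp(mean x ± t × SE), where SE is the standard error across runs and t has one fewer degree of freedom than there are runs. Use one correction only when the factors agree across flours. When they differ, or the earlier lot is exhausted or unknown, reassay retained samples together.

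Next, retest the leaders and the current variety with a second lot, even if the whole screen used just one. Because the shift varies by flour, a nearly twofold lead under one lot can be slight under another. Where lots disagree, present both sets of results and restrict claims to their common ground.

Finally, investigate disagreement by testing purified starch from the same grain with both lots. Stable starch readings point to the flour matrix but cannot replace flour readings. Evidence on lot effects is limited, and it establishes neither their frequency, their maximum size nor which lot is accurate.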